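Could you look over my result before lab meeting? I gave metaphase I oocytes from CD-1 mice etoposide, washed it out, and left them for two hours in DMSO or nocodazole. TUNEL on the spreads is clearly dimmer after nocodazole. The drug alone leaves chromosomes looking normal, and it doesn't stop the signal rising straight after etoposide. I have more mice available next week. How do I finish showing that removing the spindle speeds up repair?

Hold that claim, because the dimmer signal probably means you are missing breaks. Damaged bivalents become disorganised when they recover without microtubules, and TUNEL can then drop below that of repairing controls while substantial damage remains. Poor access for the labelling enzyme is the likely cause, although that is inferred. Your controls cannot exclude this, since neither involves damage followed by recovery in the drug.

1. Set up undamaged, freshly damaged and recovered groups, each in DMSO and in nocodazole. Reserve oocytes from all six for comets.

2. Examine structure before intensity, starting today with your existing slides. Record the fraction of cruciform bivalents and, on new spreads, the fraction with normal SMC3 and SMC4 axes. If the recovered groups differ, distrust their TUNEL comparison.

3. Run alkaline comets. This is the deciding experiment, because lysis removes the dependence on enzyme access. Alkaline tails also include single-strand lesions, so add neutral comets if your claim concerns double-strand breaks.

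4. For each assay and replicate, calculate the fraction remaining as (recovered − undamaged)/(freshly damaged − undamaged), using values from the same drug condition. You can claim better repair only if the comet fraction is also lower in nocodazole. Dim TUNEL with persistent tails and disorganised bivalents indicates undetected damage.

5. Stain intact oocytes for phosphorylated MDC1 and measure its chromosome-to-pole ratio. Microtubules are needed to bring the repair-promoting CIP2A–MDC1–TOPBP1 complex from the poles to the chromosomes, so expect nocodazole to blunt the rise after damage. Add a taxol arm for contrast, as stabilised microtubules reduce structural disruption during recovery.

At lab meeting, show the lower signal and say that it probably reflects reduced labelling of altered chromosomes. There is no established factor for correcting it. Don't announce impaired repair yet either, because TUNEL alone cannot establish that.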